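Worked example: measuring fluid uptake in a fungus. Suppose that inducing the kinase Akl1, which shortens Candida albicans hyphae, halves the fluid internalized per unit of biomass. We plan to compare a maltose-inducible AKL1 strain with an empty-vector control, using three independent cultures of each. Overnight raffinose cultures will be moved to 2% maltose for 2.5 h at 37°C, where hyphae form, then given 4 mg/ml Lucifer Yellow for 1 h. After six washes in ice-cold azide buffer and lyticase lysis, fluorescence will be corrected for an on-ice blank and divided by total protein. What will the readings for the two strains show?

The two strains will differ in shape when the dye goes in, because the induced cells will have shorter hyphae. Hyphae endocytose actively just behind their tips, so we might wonder whether the assay will simply report how much hyphal growth each culture has made.

For shape to distort the reading, it would have to change the signal independently of the fluid taken up per unit of biomass. Longer hyphae contain more material, but dividing by protein accounts for that. They may carry more dye on their walls, but six washes remove most of it, and each strain's on-ice blank estimates what remains. The walls may also digest somewhat differently, but dye and protein are released together, so incomplete lysis largely cancels in the ratio. If shape contributes to a real difference in uptake, that is already part of the halving we have supposed. It bears on how Akl1 acts, and leaves the expected reading unchanged.

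The rest of the assay suits the question. Lucifer Yellow does not cross intact membranes, so it enters with endocytosed fluid and collects in the vacuole. Cold and azide stop trafficking and hold it there during washing. Raffinose preculture avoids glucose repression of the promoter, 2.5 hours in maltose gives time for induction, and both strains experience the same change of sugar.

**The induced AKL1 strain will therefore give about half the blank-corrected fluorescence per milligram of protein of the control.** For each culture, we subtract the blank from the 37°C reading and divide by protein. If the control mean is set to 100%, the AKL1 mean should lie near 50%, with some scatter among the three cultures. We would report that inducing Akl1 reduces fluid-phase uptake per unit of biomass roughly twofold.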